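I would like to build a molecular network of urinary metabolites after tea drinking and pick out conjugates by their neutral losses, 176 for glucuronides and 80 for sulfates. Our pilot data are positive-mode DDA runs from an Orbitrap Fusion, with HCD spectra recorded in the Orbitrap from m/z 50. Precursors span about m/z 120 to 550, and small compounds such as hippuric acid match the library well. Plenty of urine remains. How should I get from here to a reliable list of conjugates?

Check that your spectra contain the heavy fragments before building the network. On a Fusion, ions above roughly five times the first mass can be poorly detected, which means above about m/z 250 in your pilot. A glucuronide at 467 should give a fragment at 291, and if that is lost, so are the neutral loss and possibly its network links. Labs disagree about this effect and the evidence is limited, so confirm it locally.

1. Draft a revised method with a fixed first mass of 85, giving useful detection to around 425.

2. List the heaviest fragments you need. For any well above that approximate limit, divide the m/z by five to get a candidate start. Sulfate loss from 550 leaves 470, suggesting about 95.

3. Plan a separate scan from 50 for precursors under 250 if fragments below 85 matter. The largest conjugates may warrant their own higher start. Both splits need validating.

4. Measure small, medium and large standards, including a conjugate, at starts of 50, 70, 85 and 100. Leave collision energy and ion filling untouched, and compare absolute intensities of the heavy fragments and remaining precursor. Recovery at higher starts shows that the scan range was responsible. Adopt the lowest value that retains your required ions.

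5. Only now adjust energy, since the loss can mimic overfragmentation. Try stepped normalized values of 10, 30 and 50%, aiming for a precursor at 15–45% of the base peak.

6. Inspect head-to-tail reference matches over the shared range, treating heavy compounds separately. Hippuric acid is too light to reveal the problem.

If the heavy ions recovered, reacquire the urine, because processing cannot restore undetected peaks. Then build the network, search for the two losses by accurate mass, and confirm key candidates against standards.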